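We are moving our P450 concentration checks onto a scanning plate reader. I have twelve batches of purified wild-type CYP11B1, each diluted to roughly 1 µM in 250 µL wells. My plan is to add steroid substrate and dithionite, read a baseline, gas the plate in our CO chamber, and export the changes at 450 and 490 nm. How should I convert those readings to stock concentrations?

Change the well contents first. Dithionite leaves part of CYP11B1 ferric even when substrate is saturating. That part cannot bind CO, so your wells would read low, and two wavelengths would not reveal why.

Replace the steroid with 5 mM Cymal-5, a detergent that allows the wild-type enzyme to convert fully. Add fresh dithionite, scan, gas with CO, seal, and rescan until the 448 nm band is maximal. Export whole spectra with only an enzyme-free well subtracted. A surviving band near 392 nm means unreduced enzyme, and a bump at 420 nm suggests inactive P420. If both are absent, subtract the pre-CO scan:

Stock (µM) = (ΔA450 − ΔA490) × dilution / (0.091 × path in cm).

Determine the actual liquid path, because it varies with volume and meniscus.

Plates readily admit oxygen, so check your setup with parallel wells containing 400 µM 11-deoxycorticosterone and no reductant. Once their peak has shifted fully to about 392 nm, stock (µM) = A393 × dilution / (0.096 × path in cm). Use this estimate whenever conversion falls short, provided the protein is pure, since it can count inactive heme.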